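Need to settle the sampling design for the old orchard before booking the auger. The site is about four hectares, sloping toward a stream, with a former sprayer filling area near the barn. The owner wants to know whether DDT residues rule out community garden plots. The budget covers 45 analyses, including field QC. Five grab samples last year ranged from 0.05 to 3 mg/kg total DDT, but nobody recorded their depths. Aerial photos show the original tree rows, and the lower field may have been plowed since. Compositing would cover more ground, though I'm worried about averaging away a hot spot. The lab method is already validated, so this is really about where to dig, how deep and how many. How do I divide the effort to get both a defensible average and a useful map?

I'd use composites for the orchard and discrete samples for the filling area, keeping the likeliest hot spot out of the average.

Divide the orchard into eight units of about half a hectare, separating the lower field and following likely garden boundaries. In each, combine 30 cores from 0 to 15 cm on a random-start grid that doesn't align with the rows (8 analyses). Collect two additional independent composites in two units to estimate precision (4). Sample 15 to 30 cm in every unit too, since plowing and gardening mix residues downward (8).

At the filling area, sample five points at 0 to 15 and 30 to 45 cm (10). Add paired tree-row and alley composites in two units (4), two samples where runoff settles near the stream (2), and an equipment blank and two discrete duplicates (3). Reserve the last six for delineating high results, bringing the total to 45.

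Have the lab sieve and incrementally subsample the composites. Report an area-weighted mean with a 95% upper confidence limit, and map each unit against the local garden criterion, including DDE and DDD. If the garden location is already chosen, concentrate smaller units there.

Agree the design with the regulator first, and ask for lead and arsenic too. Lead arsenate was common in old orchards and could decide the matter.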